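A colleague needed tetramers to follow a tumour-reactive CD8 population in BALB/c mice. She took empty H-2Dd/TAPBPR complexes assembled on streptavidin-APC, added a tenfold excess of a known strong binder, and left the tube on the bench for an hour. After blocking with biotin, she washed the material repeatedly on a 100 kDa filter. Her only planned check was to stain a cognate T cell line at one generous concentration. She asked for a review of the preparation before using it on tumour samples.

The incubation is the step to change. TAPBPR holds the groove in a widened state that weakens peptide binding, and H-2Dd loads too slowly for an hour to be enough, even with a strong binder. Her careful washing removed only the chaperone that had already let go. She should expect to need roughly two and a half times as much tetramer for half-maximal staining, a loss that her single generous dose could conceal. That figure is based on one peptide, so hers may differ.

She should keep the tenfold molar excess over MHC monomer but incubate overnight at 4 °C, without counting on warmth or extra peptide as a shortcut. After the biotin block and a wash with about 1,000 volumes of PBS, she should run the retained material on SDS-PAGE next to a sample given no peptide. The TAPBPR band, around 45–50 kDa, must be missing from the loaded lane. If it remains, she should load for longer and verify peptide binding before rewashing. Finally, she should run a full dilution series on her cell line, including refolded and irrelevant-peptide tetramers.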